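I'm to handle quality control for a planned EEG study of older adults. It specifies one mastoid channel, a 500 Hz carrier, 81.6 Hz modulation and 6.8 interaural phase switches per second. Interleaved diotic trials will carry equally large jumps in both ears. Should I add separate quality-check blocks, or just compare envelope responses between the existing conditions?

The jumps could disturb each ear's response, but both conditions contain them, so that is matched.

What gives me pause is trusting a peak whose position something else could share, since both would be totalled under one name. In chromatography, a peak from unwashed glass vials gets counted as arginine that way. My equivalent would be a switching harmonic, which needs appreciable strength to matter. Around 40 Hz it may have enough, and envelope responses there measure larger with switching.

But we're modulating at 81.6 Hz, up at the twelfth harmonic, where the series has faded for this kind of stimulus and listener. Extra blocks would only lengthen the session. I'll use the existing trials, average their complex spectra over 5-second epochs, and compare the 81.6 Hz amplitudes directly.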